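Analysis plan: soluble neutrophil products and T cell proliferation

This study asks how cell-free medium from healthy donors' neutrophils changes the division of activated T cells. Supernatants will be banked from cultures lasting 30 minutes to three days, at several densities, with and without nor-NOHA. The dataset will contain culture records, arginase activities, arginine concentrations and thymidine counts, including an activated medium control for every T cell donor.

We will divide counts by each donor's activated control and analyze these ratios by conditioning time within each density. Pooling harvests could cancel opposing effects, because a small stimulatory factor appears within minutes while arginine depletion takes days. Without inhibitor, we expect ratios above one through 24 hours and, except in sparse cultures, below one at 48 to 72 hours. Arginase activity will not determine predicted direction, since it can be high in stimulatory samples. Because support for these timings is limited, tests will be two-sided and we will estimate the crossover ourselves.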